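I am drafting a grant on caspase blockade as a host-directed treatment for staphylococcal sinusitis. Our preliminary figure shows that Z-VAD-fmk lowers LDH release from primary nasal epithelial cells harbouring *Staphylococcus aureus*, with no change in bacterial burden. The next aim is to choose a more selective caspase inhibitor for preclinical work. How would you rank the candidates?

First establish that caspases are the right target, because greater selectivity could remove your benefit. Z-VAD-fmk additionally inhibits staphopain A, which *S. aureus* uses to trigger an apoptosis-like death. Blocking it would leave early burden intact. Whether this explains rescue in cells is unresolved.

Titrate each candidate against purified staphopain A using a fluorogenic substrate, covering your culture concentration, with vehicle, no-enzyme and E-64 controls. Then rank those that spare it by how much they reduce infection-induced LDH release. Call the approach caspase-directed only if these compounds protect and deleting caspases does too.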